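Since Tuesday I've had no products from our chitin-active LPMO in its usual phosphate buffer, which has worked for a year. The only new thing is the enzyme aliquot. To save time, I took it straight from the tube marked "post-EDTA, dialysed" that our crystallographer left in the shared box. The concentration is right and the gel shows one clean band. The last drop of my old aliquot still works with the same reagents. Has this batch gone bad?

Probably not. You've almost certainly picked up the apo enzyme. EDTA strips the active-site copper, and dialysis doesn't put it back, so the protein looks normal by concentration and gel but can't turn over. Your old aliquot working clears the reagents.

To reload it, add a two- to threefold molar excess of CuSO4 from a stock in water and leave it for 30 minutes at room temperature. Use something like 20 mM Bis-Tris or MES at pH 6 to 6.5, exchanging first if the protein is in phosphate, which can precipitate copper. Add it gradually and keep reductant out. Then remove the excess on a desalting column, because free copper consumes ascorbate and generates peroxide that can damage the enzyme. Remeasure the concentration, and your usual phosphate assay should work again.

For a quick answer today, preincubate a small portion with one equivalent of copper and assay it without desalting. Run untreated enzyme and a copper-only control alongside, plus the old aliquot if any remains. Oxidized products appearing only when the new enzyme gets copper would confirm the diagnosis.

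If that fails, the next suspect is leftover EDTA, which can survive dialysis and take up the copper you add. Desalt first, then reload. If it's still inactive, check that the tube holds the same construct as yours, since crystallographers often keep inactive mutants or tagged versions, and even one extra residue before the N-terminal histidine ruins the copper site. An intact mass will settle that if the records don't. Failing all that, go back to your own prep or purify a fresh batch.

Talk to the crystallographer before treating the rest, as they may need it metal-free and may have a loaded stock to spare. Once you have active enzyme, freeze it in small aliquots labelled as copper-loaded. Everything run with this tube since Tuesday will need repeating, so don't count those results as real negatives.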